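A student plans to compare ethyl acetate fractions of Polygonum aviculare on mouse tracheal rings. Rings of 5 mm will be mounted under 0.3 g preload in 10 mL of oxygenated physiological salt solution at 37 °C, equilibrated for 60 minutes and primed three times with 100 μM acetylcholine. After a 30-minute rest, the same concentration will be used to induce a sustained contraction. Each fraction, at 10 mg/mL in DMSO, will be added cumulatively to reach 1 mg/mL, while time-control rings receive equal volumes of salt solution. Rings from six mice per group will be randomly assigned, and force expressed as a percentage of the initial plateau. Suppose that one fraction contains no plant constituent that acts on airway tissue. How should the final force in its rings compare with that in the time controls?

With no active plant constituent, the rings might be expected to follow the time controls. However, only the treated rings receive DMSO, so the amount matters.

Reaching 1 mg/mL from a 10 mg/mL stock is only a tenfold dilution. It takes about 1.1 mL of stock added to the 10 mL bath, leaving the tissue in 10% DMSO by volume, or roughly 1.4 M. Organ bath experiments usually keep DMSO to a few tenths of a percent or less. At 10%, it raises the bath's osmolarity several-fold and can be expected to depress smooth muscle contraction substantially.

The time controls share the spontaneous fade in tone and the 10% dilution of acetylcholine, but none of this solvent exposure. Neither random assignment nor normalizing to the initial plateau removes that difference. Because DMSO rises with each addition, its effect would even resemble a concentration–response curve for the fraction.

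The student should give control rings matching cumulative volumes of DMSO and use a much stronger stock or a lower top dose. Even a 200 mg/mL stock, if it dissolves, would give 0.5% DMSO at 1 mg/mL and still need a vehicle control.

As planned, the rings given the inactive fraction should finish at a clearly lower force than the time controls, because the DMSO itself relaxes them.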